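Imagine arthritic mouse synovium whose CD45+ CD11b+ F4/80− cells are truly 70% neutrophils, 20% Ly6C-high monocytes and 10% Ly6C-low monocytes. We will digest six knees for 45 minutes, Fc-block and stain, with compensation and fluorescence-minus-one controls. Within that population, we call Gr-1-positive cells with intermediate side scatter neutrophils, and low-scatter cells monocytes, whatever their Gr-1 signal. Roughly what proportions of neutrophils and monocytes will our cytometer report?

The first consideration is that anti-Gr-1 recognizes both Ly6G and Ly6C. Neutrophils will stain brightly, Ly6C-high monocytes will stain at an intermediate to fairly high level, and Ly6C-low monocytes will be dim or negative. A gate based on Gr-1 positivity alone could therefore report about 90% neutrophils and 10% monocytes. Here, however, low-scatter cells count as monocytes whatever their Gr-1 signal, so the cross-reactivity causes an error only where side scatter also fails to separate the cells.

That leaves the extent of scatter overlap. Mouse neutrophils normally scatter more than monocytes, although activation in an inflamed joint and a 45-minute digest can broaden both distributions. Some enlarged monocytes may enter the neutrophil gate, and some degranulated neutrophils may fall below it. As a rough illustration, misplacing a tenth of the Ly6C-high monocytes would add two percentage points to the neutrophil count, while misplacing a twentieth of the neutrophils would remove three and a half. These errors oppose each other, and a materially different answer would require the scatter populations largely to merge, which is unlikely with an ordinary digest.

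The cytometer should report roughly 70% neutrophils and 30% monocytes within the CD45+ CD11b+ F4/80− population, give or take several percentage points. The monocyte gate will contain both the Ly6C-high cells, at about 20% of the parent population, and the Ly6C-low cells, at about 10%.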